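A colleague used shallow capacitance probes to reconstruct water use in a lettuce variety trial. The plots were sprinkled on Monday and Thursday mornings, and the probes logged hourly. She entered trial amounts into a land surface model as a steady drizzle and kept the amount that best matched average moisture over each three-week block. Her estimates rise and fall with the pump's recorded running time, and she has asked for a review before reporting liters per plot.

These totals need a rerun with water delivered on Mondays and Thursdays during the pump's actual hours. Averaging hourly readings removes dependence on when the probes were read, but the schedule can change the average itself. A land surface model may stay drier under drizzle than under equal water in pulses, probably through greater evaporation, and the fit then supplies water that was never applied.

Just 0.01 cm³/cm³ can alter the estimate by a fifth or more. An excess of roughly a third is plausible for twice-weekly watering, and about half for daily morning watering. Correlation with pump time offers no protection, because a uniformly inflated series correlates equally well.

Labs do not all find the same effect, so she should measure it at her probe depth. She can run equal totals as pulses and as drizzle, then change the total to find S = Δmoisture/Δirrigation. The pulsed mean minus the drizzle mean, divided by S, approximates her overestimate. This check needs the full model, since a linear reservoir gives the same mean under either schedule.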